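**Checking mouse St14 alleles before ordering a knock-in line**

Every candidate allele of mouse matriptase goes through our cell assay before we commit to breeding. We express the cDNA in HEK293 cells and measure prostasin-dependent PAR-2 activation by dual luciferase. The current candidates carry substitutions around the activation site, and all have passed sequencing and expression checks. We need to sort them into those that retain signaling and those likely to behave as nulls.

The usual shortcut is to add soluble prostasin, but this can label a working allele as null. Wildtype responds to it, while zymogen-locked R614Q stays silent despite signaling about normally with anchored prostasin.

1. Seed 250,000 cells per coated well in 24-well plates a day ahead, so that densities match.
2. Deliver active, full-length prostasin as 100 ng of plasmid. Preserve its anchoring signal, because the zymogen probably needs a partner in its own membrane.
3. Include 100 ng each of matriptase, PAR-2 and HAI-1, 50 ng of serum response element reporter and 20 ng of Renilla. Constant HAI-1 keeps constitutive signaling down.
4. Run parallel wells with vector or inactive prostasin, and include catalytically dead matriptase, to show that both enzymes are needed.
5. Feed at 18 and 48 hours, then serum-starve overnight to lower background.
6. Divide firefly/Renilla by the matching no-matriptase value to account for prostasin alone.
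7. Call an allele negative only if R614Q works on that plate. Evidence beyond this mutant is thin, and overexpression cannot guarantee an animal's phenotype.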